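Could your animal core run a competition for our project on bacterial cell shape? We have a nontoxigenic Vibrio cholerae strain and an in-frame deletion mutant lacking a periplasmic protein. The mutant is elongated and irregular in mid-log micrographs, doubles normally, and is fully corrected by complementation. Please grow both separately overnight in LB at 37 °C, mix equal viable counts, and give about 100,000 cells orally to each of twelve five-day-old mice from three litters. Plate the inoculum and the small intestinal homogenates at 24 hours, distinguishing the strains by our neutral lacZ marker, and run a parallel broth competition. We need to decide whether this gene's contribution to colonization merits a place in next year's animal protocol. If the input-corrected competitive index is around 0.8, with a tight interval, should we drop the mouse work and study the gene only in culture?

An index of 0.8 with a tight interval would be a small disadvantage in this model. Twelve pups from three litters guard against a peculiar litter, the marker is neutral, and plating the inoculum corrects for unequal mixing. Elongated cells can yield fewer colonies per unit of mass, but you are matching viable counts, and the broth competition should expose a general growth or plating disadvantage. I would trust the number for the cells we administered.

But would those cells be misshapen? You saw the defect in mid-log phase, and you are asking us to dose overnight cultures. Vibrio cholerae becomes shorter and remodels its wall as it enters stationary phase, so a mutant that is long and irregular during rapid growth may look almost normal by morning. Complementation ties the defect to the gene, but does not tell us whether it persists overnight.

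The bacteria will resume growing in the intestine, so the defect could return well within 24 hours. By then, however, the founders may already have survived the stomach, met bile and penetrated the mucus, all steps where shape and envelope integrity could matter greatly. A mutant that cleared those barriers while temporarily normal, and then doubled at its usual rate, could give you 0.8. The same mutant given in mid-log might fare much worse. Broth poses none of those barriers, and a tight interval cannot help when every pup receives cells in the same state. You could therefore abandon the mouse work without ever having tested whether misshapen cells can establish themselves.

I cannot say that a larger defect exists, but I would not drop the animal work on the overnight result alone. We should run your competition with an added group given mid-log cells at the same viable dose, dividing each litter between the groups, and photograph both strains just before mixing each inoculum. If visibly abnormal cells also compete at around 0.8, then studying the gene only in culture is a reasonable decision.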